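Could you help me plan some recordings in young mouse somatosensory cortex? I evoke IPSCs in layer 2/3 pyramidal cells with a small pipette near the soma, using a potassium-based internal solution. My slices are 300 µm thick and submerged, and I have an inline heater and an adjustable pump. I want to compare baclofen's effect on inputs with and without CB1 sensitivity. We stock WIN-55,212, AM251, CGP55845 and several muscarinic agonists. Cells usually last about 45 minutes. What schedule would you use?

You can classify each input first and still test baclofen on it, provided that WIN is brief and perfusion is fast. The customary 10 minutes or more of this lipophilic drug washes out badly, and chasing it with AM251 leaves CB1 receptors occupied. You only need a detectable dip, which can reverse in ordinary ACSF.

1. Set the flow to 10-12 ml/min and the bath to about 32 °C. Block ionotropic glutamate receptors, stimulate just above threshold every 10 seconds, and take 5 minutes of baseline.
2. Run in 1 µM WIN for 2 minutes. **Switch it off even if the response is still falling.**
3. Average the sweeps spanning the dip, counting failures, and compare them with baseline stretches of the same length. A sensitive input typically keeps a little under two-thirds of its amplitude, although this varies considerably.
4. Wash for about 5 minutes, leaving out AM251. Proceed only when the mean sits steadily within its original range. If it does not, extend the wash or reject the recording.
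5. Give 10 µM baclofen for 5 minutes and measure over minutes 3-5. An outward current at −65 mV confirms delivery.
6. Change to 5 µM CGP55845. Recovery of the IPSC argues against rundown.
7. For WIN-insensitive inputs, end with 10 µM arecaidine but-2-ynyl ester tosylate. This M2 agonist roughly halves putative parvalbumin inputs in hippocampus, but needs validating in cortex.

The case for washout rests on limited rat hippocampal work, so begin with a few recordings of steps 1-4 alone. Repeat that check if you change the flow, temperature, thickness or exposure. Should recovery fail, move WIN to the end or classify by depolarization-induced suppression of inhibition.

Some receptors may retain drug despite a restored amplitude, so give baclofen first in some cells if cross-talk matters. Finally, use the dip only as a label, since it probably understates maximal CB1 inhibition.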